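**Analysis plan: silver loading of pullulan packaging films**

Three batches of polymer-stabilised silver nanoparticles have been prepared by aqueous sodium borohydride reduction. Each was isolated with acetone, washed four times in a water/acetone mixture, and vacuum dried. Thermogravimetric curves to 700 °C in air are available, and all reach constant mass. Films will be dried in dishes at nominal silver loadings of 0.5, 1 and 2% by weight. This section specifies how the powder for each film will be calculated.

**Primary measurement.** Weighed portions of every batch will be digested in nitric acid and assayed by atomic absorption. Powder mass will equal target silver mass divided by the assayed fraction.

**Rationale.** The thermal residue fraction, R, will serve only as an upper limit. Sodium borate formed from the reductant can reprecipitate in each acetone wash and withstands heating, so dosing from R could underload all films.

**Supporting measurement.** Diffraction patterns (copper radiation, 5 to 90° 2θ) will be examined for borate below 38° and quantified by Rietveld refinement. Where silver and tincalconite occur at weight fractions S and T, silver content will be estimated as R × S / (S + 0.69T), with 0.69 accounting for dehydration. This estimate will not override the assay, because it overlooks amorphous borate and is subject to absorption bias.

**Decision rule.** Typical contamination is poorly established, so no fixed correction will be applied. An assay below R will trigger boron and sodium analysis. Because evaporated films should retain salt, affected batches will be dialysed against water and reassayed.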